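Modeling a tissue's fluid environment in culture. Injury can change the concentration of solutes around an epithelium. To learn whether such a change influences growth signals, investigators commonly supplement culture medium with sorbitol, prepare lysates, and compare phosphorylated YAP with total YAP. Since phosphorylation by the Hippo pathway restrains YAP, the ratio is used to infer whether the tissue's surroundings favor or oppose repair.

That inference depends on matching the size of the disturbance. Twenty minutes in 0.1 M sorbitol lowers YAP phosphorylation, and target gene expression rises. This response needs the kinase OXSR1 but apparently not NLK. The traditional 0.2 to 0.5 M instead activates LATS and raises phosphorylation. Severe stress is therefore no guide to mild stress.

Measure tissue fluid at several stages of injury and apply this relation:

Added sorbitol (mM) ≈ injured osmolality − uninjured osmolality (mOsm/kg).

In the mouse colon regenerating after dextran sulfate sodium colitis, the answer is only about 100 mM. To obtain it, add one volume of 1 M sorbitol in medium to nine volumes of culture, with a medium-only addition as the control. Assess S127 and S381 phosphorylation at 20 minutes, and confirm activation through CTGF and CYR61 transcripts.

The exact threshold is unknown, and agreement among laboratories is incomplete. Test the pattern in your own cells across 0, 0.05, 0.1, 0.2 and 0.4 M at one density and duration. Repeat this for primary epithelium, different solutes or prolonged treatment.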